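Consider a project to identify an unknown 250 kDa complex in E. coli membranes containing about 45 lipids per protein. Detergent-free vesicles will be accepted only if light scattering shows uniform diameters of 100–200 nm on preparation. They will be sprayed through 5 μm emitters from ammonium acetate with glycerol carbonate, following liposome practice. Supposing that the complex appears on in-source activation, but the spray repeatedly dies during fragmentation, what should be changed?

Oversized membrane fragments from poor homogenization would be the customary suspect, but the sizing requirement excludes them.

The significant feature is that the formulation comes from a simplified stand-in with different proportions from the real specimen. A stand-in rich in matrix encourages aggressive release conditions. A specimen rich in analyte probably needs less aggression, but more protection against its particles sticking together over time.

In this case, the stand-in has up to 1,000 lipids per protein, about twenty times the specimen's share. Ejection is already succeeding, so a larger dose of the strong agent has no clear purpose. The likelier limitation is aggregation of the crowded vesicles. Shortening the acquisition to fit the spray would sacrifice weak fragments, and the complex might wrongly be judged unidentifiable.

The next step is to scale the supercharger down to the membrane's lipid content, using one that also stabilizes it. Plain glycerol does both for bacterial vesicles, even though standard preparation discards it. Make a fresh sample in 500 mM ammonium acetate with 5% (v/v) glycerol and about 300 μg/mL protein, omitting glycerol carbonate. Superiority over stronger agents has not been demonstrated, so keep the emitter size, position and settings fixed and compare the two formulations. Adopt glycerol if the complex still emerges with only about 5 V in the collision cell and its signal persists for roughly 2,000 microscans.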